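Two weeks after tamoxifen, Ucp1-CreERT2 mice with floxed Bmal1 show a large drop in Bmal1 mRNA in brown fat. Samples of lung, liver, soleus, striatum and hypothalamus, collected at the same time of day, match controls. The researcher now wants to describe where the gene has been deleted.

The usual approach declares specificity from a clean qPCR panel, but that overlooks structures nobody dissected.

1. Which site is missing? This driver can recombine in a small fraction of choroid plexus cells, although the evidence is thin and does not establish Bmal1 loss.

2. How should tissues be chosen? First survey an identically induced Rosa26-tdTomato cross, including ventricle sections with intact plexus. Then test each fluorescent site for Bmal1 deletion.

3. What can be reported today? Report reduction in brown fat, list the unchanged tissues, and name the choroid plexus as an unexamined site of known reporter recombination.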